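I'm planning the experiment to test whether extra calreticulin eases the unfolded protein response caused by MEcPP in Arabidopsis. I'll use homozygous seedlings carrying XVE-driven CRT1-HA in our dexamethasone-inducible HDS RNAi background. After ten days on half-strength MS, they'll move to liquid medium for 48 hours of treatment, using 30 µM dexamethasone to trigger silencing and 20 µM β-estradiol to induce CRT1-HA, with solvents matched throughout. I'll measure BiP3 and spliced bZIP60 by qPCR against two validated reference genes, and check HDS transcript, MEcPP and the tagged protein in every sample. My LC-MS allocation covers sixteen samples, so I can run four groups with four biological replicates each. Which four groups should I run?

Your key comparison is between seedlings with high MEcPP that do and don't have extra calreticulin. The natural layout is vehicle, dexamethasone, estradiol and both, all in your double transgenic line. But the seedlings getting both would differ from those getting dexamethasone alone in two ways, since they would have CRT1-HA and would also have spent 48 hours in 20 µM estradiol.

We tend to treat estradiol as inert in plants, and nothing you've described tests that in seedlings under this stress. If it dampened BiP3 induction or bZIP60 splicing by itself, you would see exactly the rescue you're hoping for. An estradiol-only group wouldn't expose this, because it also makes CRT1-HA and has little stress response to dampen. I don't think a large effect is likely, but your whole conclusion would rest on its absence.

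Your measurements already cover several other worries. HDS transcript and MEcPP will reveal whether an apparent rescue is really weaker silencing or less metabolite. The blot will confirm induction, and matched solvents and validated reference genes take care of vehicle and normalisation. None of those would catch estradiol acting downstream of MEcPP.

The parental HDS RNAi line solves this, because it can receive estradiol without making CRT1-HA. You could give both lines dexamethasone and vary the estradiol, but then you'd have no unstressed baseline to show that the response was induced. It is better to give everything estradiol and vary the dexamethasone. That also shows whether loading the ER with extra calreticulin shifts the markers by itself. The cost is that you're comparing lines, so an effect of XVE or its insertion site remains possible. I'm fairly confident that is the better trade, given that each line has its own baseline and you measure MEcPP in every sample.

So run the parental RNAi line with estradiol, the parental line with estradiol plus dexamethasone, the CRT1-HA line with estradiol, and the CRT1-HA line with both. Grow and harvest one replicate of all four together each time. Your evidence for relief will be a smaller dexamethasone-induced rise in both markers in the CRT1-HA line at comparable MEcPP.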